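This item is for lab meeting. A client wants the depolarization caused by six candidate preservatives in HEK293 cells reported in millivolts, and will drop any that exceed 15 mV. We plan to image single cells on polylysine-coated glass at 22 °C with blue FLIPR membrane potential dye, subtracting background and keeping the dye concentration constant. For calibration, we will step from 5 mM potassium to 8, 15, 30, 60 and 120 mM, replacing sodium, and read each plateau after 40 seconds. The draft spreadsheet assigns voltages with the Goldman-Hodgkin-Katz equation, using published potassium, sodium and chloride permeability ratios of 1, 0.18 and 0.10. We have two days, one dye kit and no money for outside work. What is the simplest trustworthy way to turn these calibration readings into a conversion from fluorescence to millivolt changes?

The potassium steps supply fluorescence readings, but every voltage in the spreadsheet comes from the permeability ratios. These describe the cells and conditions in which they were obtained, and are assumed constant across the steps. HEK293 conductances vary with subline, culture and voltage, and nothing stated shows that the ratios fit these cells.

The possible error matters. Assume 140 mM external sodium and 30 mM internal chloride. Stepping from 5 to 30 mM potassium changes the equation's numerator from 5 + 25.2 + 3 = 33.2 to 30 + 20.7 + 3 = 53.7, giving 58.5 × log(53.7/33.2) = 12 mV. With a plausible sodium ratio of 0.05, it changes from 5 + 7 + 3 = 15 to 30 + 5.75 + 3 = 38.75, giving 58.5 × log(38.75/15) = 24 mV. The same fluorescence could therefore pass or fail a preservative, and either calibration could look smooth.

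Background and dye concentration are already controlled, and this dye responds within seconds, so 40-second plateaus are reasonable. Patch clamping would settle the voltages but is unrealistic without a working rig. An ionophore can instead impose known permeability cheaply. Valinomycin's charged potassium complex risks interacting with the anionic dye, which favors gramicidin. Because gramicidin also passes sodium, the replacement ion must be impermeant.

The recommended plan is to run the same potassium steps with about 1 to 2 µM gramicidin in sodium-free solutions balanced with N-methyl-D-glucamine, after recording each cell's baseline in normal saline. Voltage differences then follow 58.5 × log of the potassium ratio, so a doubling gives 58.5 × 0.301 = 17.6 mV. Plot baseline-normalized fluorescence against that scale, and read each preservative's effect, measured without gramicidin, as the distance along the curve from resting to treated fluorescence.

Two precautions are worthwhile. Repeat an early step at the end, since the conversion assumes stable internal cations. Also test each preservative on gramicidin-clamped cells, where a fluorescence change would suggest dye interference.

This should separate clear passes from clear failures with reasonable confidence, but results within roughly 5 mV of the cutoff should reach the client as borderline.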